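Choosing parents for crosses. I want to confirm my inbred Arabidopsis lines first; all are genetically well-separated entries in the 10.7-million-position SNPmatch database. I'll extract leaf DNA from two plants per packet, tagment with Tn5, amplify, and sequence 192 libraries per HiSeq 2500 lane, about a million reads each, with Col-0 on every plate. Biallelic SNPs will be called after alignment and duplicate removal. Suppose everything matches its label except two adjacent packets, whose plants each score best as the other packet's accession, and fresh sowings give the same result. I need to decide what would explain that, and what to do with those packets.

The obvious reading is that the two packets, or their labels, were swapped. They are neighbours, the mismatch is reciprocal, and both plants from each packet agree.

Could 192 libraries per lane leave too little sequence for a reliable match? A million reads of roughly 100 bases gives about 0.7-fold coverage of the 135 Mb genome, somewhat less after filtering. That is thin at any one site, but inbred plants are nearly homozygous, so a single read usually gives the genotype. A few thousand informative SNPs are enough to distinguish well-separated accessions, and these libraries should supply many more. Sparse data would also produce weak or ambiguous matches, whereas these plants repeatedly match exactly each other's accession, while Col-0 and all the other lines come out correctly at the same depth.

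A swap of leaves, wells or indexes could give a reciprocal result once, but would be very unlikely to affect the same pair after fresh sowing and extraction. That places the error in the packets themselves.

The swap explanation holds. I will relabel each packet with the accession its plants match, record the correction, and check whether earlier experiments or seed bulks used the old labels. Both lines can then go into the crosses under their corrected names, using the genotyped plants or their selfed progeny as parents.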